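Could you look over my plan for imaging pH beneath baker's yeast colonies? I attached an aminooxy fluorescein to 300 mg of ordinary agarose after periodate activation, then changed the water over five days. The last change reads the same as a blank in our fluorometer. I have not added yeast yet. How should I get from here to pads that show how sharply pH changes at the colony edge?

Blank readings like yours can arise when a gel releases dye too slowly to register in the bath. Periodate activates only the ends of agarose chains, so little dye attaches, and leftovers can supply much of the brightness even after weeks. That mobile dye could distort your colony edges.

The essential job is to take the gel apart, working away from light with solvent-resistant filters.

1. Rinse your batch with 200 mL water, 300 mL acetone and 10 mL DMSO.
2. Dissolve it entirely in 40 mL DMSO, allowing roughly 90 minutes.
3. Add acetone until solid stops forming, filter, and rinse with 200 mL acetone.
4. Soak it overnight in 400 mL acetone.
5. Filter, rinse with 100 mL water and 200 mL acetone, and air-dry for two days.

Before adding yeast, cast a 1.5% pad and measure fluorescence recovery after photobleaching. Track several 10 µm spots for 500 seconds, extending one beyond an hour. Save some water-washed gel as a positive control. Any refilling in the purified pad calls for another round.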